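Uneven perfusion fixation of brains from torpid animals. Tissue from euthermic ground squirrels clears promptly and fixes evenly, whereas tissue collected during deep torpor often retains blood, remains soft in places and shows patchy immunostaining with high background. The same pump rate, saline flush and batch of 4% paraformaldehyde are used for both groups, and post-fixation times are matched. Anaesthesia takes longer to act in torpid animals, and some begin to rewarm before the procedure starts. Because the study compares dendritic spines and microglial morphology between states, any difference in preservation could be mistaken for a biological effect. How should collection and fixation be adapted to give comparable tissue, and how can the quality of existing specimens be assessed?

The likeliest cause is poor flow through cold, constricted vessels containing viscous blood, so identical pump settings do not give equivalent perfusion. Partial arousal adds both vasoconstriction and real structural change, as spines regrow within about two hours. Pilot the following in a few animals from each state.

1. Minimise arousal. Anaesthetise in the cold room with minimal handling, using a method agreed with the veterinarian. Isoflurane delivered in the nest avoids injection, although uptake is slow during apnoea. Confirm surgical depth carefully, because torpor itself suppresses reflexes. Record temperature and elapsed time, and analyse rewarming animals separately.

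2. Improve the flush. Use PBS with 10–20 U/mL heparin, secure the cannula in the ascending aorta and clamp the descending aorta. If clearing remains poor, try 0.1–0.5% sodium nitrite as a vasodilator in both groups.

3. Control pressure. Start near 80–100 mmHg, allowing for cannula resistance, and flush until the outflow clears, ideally within two minutes. Follow with fresh 4% paraformaldehyde for 15–20 minutes. Fluid from the nose suggests excessive pressure or a misplaced cannula.

4. Standardise temperature. Room-temperature solutions are a reasonable compromise, provided fixative follows promptly, since chilling live euthermic tissue can itself cause spine loss. Cut 3–4 mm slabs and post-fix for 24 hours at 4 °C.

If perfusion remains uneven, immersion-fix thin slabs from both groups, or use Golgi–Cox on fresh tissue for spines.

Score existing specimens blind, by region, for retained erythrocytes, collapsed capillaries, dark shrunken neurons, vacuoles and dendritic beading. Run unstained and secondary-only sections to separate autofluorescence from nonspecific binding, and quench peroxidase if using DAB. A stable marker such as NeuN can help reveal patchy staining, but microglial shape should not be a quality criterion because it is an outcome.

Set exclusion rules before unblinding, then repeat the comparison using only well-preserved regions, with animal as the experimental unit. If quality scores barely overlap between states, statistical adjustment cannot separate fixation from biology, and new tissue is needed.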